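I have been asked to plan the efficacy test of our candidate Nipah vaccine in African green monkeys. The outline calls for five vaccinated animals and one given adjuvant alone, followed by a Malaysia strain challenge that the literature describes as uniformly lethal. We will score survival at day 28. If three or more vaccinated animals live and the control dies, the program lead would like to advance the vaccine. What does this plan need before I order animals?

It needs a bigger control group. Some untreated African green monkeys survive this challenge: they become infected, make antibodies and are alive a month later, though with brain inflammation.

Why, given the published claim? Sparse testing is one possibility, since such a claim can rest on one comparable animal. Setups may also really differ, for instance in animal source. The explanation isn't settled, and my decision doesn't depend on it, because concurrent controls measure our baseline either way.

Suppose half of unvaccinated animals live and the vaccine does nothing. My control dies with probability 1/2, and at least three of five vaccinees live with probability 1/2. We would advance a useless product one time in four.

We have no long record of untreated deaths here, so I must allow for surviving controls. Six per group is an untested starting suggestion, which I'll adjust by calculating power across plausible survival rates. I'll order the number that calculation supports and rewrite the advancement rule around the difference between vaccinated and control survival.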